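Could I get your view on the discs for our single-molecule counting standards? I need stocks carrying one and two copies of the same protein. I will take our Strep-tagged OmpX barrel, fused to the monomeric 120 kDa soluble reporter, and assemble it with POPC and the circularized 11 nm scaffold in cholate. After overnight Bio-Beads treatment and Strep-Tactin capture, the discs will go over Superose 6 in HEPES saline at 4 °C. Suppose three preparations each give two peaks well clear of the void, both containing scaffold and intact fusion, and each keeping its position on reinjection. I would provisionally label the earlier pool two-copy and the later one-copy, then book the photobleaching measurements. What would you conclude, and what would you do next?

Your assignment is physically reasonable. A second OmpX barrel alone would barely change the outline of a disc whose diameter is fixed by its scaffold, but each of yours brings a 120 kDa reporter projecting into solution. That could increase the hydrodynamic radius enough to shift elution on Superose 6, with two-copy discs emerging first.

Several alternatives fit less well. Empty discs should be lost at Strep-Tactin capture, and intact fusion in both peaks argues against clipping as the source of the later one. Large aggregates would run near the void, while a rapidly exchanging association should redistribute on reinjection. The reporter is monomeric, so it is unlikely to be joining discs together, and agreement across three preparations makes an assembly accident improbable.

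What remains is the risk that size does not map cleanly onto copy number. The earlier pool could include three-copy discs or stable, oversized particles carrying one fusion. Two reporters can also sit on the same or opposite faces, and the more compact arrangement might trail into the later pool. I am therefore more confident of enrichment than of purity. These possibilities would matter if you were certifying standards from the chromatogram, but your labels are provisional and photobleaching tests the number of copies per particle. Another bulk sizing measurement would use material while telling you less about mixtures.

I would keep the provisional labels and book the photobleaching with the preparation unchanged. Expect mostly single steps from the later pool and clear enrichment for double steps in the earlier one. Some single steps will occur even in a pure two-copy stock: if 80 percent of reporters are detectable, about a third of its visible discs will bleach in one step.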